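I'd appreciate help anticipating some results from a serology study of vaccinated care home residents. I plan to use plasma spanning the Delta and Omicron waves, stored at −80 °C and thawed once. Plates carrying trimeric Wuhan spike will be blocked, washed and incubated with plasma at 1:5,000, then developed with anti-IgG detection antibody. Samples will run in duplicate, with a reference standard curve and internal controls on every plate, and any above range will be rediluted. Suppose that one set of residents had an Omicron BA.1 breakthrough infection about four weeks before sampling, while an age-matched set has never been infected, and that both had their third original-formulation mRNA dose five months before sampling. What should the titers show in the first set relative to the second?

An ancestral spike ELISA was designed for antibodies raised against ancestral virus or vaccine, so it relies on the sample recognising that antigen. BA.1 carries more than thirty spike changes, raising the possibility that its antibodies would be missed. To hide the boost, however, nearly all the new IgG would have to be Omicron-specific. After three original-formulation doses, breakthrough infection mainly recalls memory B cells against shared epitopes, and most of the trimer is conserved. These plasmas therefore have the property the assay needs.

Binding to Wuhan spike also includes non-neutralizing antibodies and can overstate activity against later variants. That would matter if the results were converted into claims about Omicron neutralization, but it does not undermine a comparison of binding titers.

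Timing strongly favours a difference. Four weeks after infection is near the peak of a recall response, whereas the uninfected residents have had five months of waning, roughly two half-lives at typical post-booster rates. Older people respond variably, but generally retain this recall, and redilution prevents the highest values from being compressed at the assay ceiling.

The breakthrough group should show clearly higher anti-spike IgG titers, as a rough estimate three- to tenfold in geometric mean, with some overlap between individuals. Most never-infected residents should remain seropositive at lower levels. The difference represents recent boosting of cross-reactive binding IgG, and the fold difference in BA.1 neutralization need not be the same.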